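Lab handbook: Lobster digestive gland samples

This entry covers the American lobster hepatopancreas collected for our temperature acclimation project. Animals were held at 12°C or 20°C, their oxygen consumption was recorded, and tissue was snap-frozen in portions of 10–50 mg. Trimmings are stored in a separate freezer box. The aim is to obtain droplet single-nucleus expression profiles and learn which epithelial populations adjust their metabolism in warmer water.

Begin with trimmings, comparing the procedure below with a Tween-containing preparation. Its basis is qualitative experience with frozen shrimp, so neither its suitability nor its settings are established for lobster.

1. Keep detergent out of every solution. This matters most. In fragile frozen hepatopancreas, nuclei come free during the thaw, and routine Tween-20 treatment can destroy them. Do not count on RNase or protease inhibitors to stop this.
2. Mix the buffers beforehand so that tissue never waits. The stock is 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. For mincing, add 1.86 mL nuclease-free water and 20 µL of 2% BSA to 2 mL stock. For washing, use half-strength stock with 40 U/mL RNase inhibitor.
3. Transfer tissue from dry ice to a well holding 1 mL of ice-cold mincing buffer, so nuclei emerge directly into it.
4. Chop with spring scissors for one minute, then triturate for half a minute with a P1000 and half a minute with a P200. Longer treatment or a lysis incubation puts exposed nuclei at risk.
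5. Strain at 40 µm and again at 20 µm. The first mesh catches fragments, and the second removes finer material that could obstruct the microfluidics.
6. Recover stragglers by rinsing the well and both meshes with 1 mL of mincing buffer, then add 3 mL of wash buffer.
7. Collect the nuclei gently at 500 g for five minutes at 4°C. Scale resuspension to the input, using 20 µL of wash buffer per milligram, or 1 mL for 50 mg.
8. Examine a stained aliquot, because counts alone cannot distinguish breakage from poor release. Accept clean suspensions of smooth, separate nuclei. Ease off if they bleb, and disrupt more only if they remain embedded. If they swell, test full-strength salts alongside half-strength on more trimmings.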